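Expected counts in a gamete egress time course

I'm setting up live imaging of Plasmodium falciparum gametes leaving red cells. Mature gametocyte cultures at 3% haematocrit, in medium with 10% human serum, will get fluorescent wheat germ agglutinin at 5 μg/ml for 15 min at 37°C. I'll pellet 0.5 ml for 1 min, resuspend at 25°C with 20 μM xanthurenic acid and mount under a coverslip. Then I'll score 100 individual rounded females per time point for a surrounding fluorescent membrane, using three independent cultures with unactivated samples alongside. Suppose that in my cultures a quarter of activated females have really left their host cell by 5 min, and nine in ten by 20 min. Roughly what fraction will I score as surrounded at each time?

Wheat germ agglutinin labels the red cell surface before activation, so a rounded female still inside has a fluorescent outline, while one that has escaped lacks a surrounding ring.

The lectin can also agglutinate red cells, which would matter if clumps hid enclosed females or made free ones look ringed. Here, 5 μg/ml is shared among roughly 300 million cells per millilitre. That gives at most a few hundred thousand molecules per cell against millions of binding sites, with serum glycoproteins competing for them too. Extensive clumping is therefore unlikely, and resuspending the brief pellet and spreading it under a coverslip should leave plenty of individually visible females. The unactivated samples will show what an intact outline looks like.

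Your scores should follow the true egress fractions, with sampling scatter of roughly three to four percentage points per count of 100. Expect about 75% surrounded at 5 min and about 10% at 20 min.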